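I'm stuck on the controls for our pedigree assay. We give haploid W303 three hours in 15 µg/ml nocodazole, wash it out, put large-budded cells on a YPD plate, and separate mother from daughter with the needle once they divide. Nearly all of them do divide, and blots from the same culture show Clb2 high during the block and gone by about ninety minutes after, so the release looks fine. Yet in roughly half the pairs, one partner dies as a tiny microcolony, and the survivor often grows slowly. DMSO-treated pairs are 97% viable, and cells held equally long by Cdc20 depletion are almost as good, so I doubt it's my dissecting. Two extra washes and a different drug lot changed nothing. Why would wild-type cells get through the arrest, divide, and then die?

Your cells are most likely missegregating chromosomes because many slip out of the arrest before every kinetochore has reattached. Reattachment can take up to an hour, and the checkpoint probably weakens as unattached kinetochores become fewer. Clb2 loss shows only that APC/C became active, whether or not the checkpoint was satisfied. Nocodazole also collapses the poles together, so after washout both sisters can attach to one pole and escape correction. The haploid partner missing a chromosome dies within a few divisions, while the disomic survivor often grows slowly. Cdc20 depletion preserves the spindle, avoiding both problems.

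Half is plausible after this treatment, but I would confirm it in this order:

1. Sequence about ten survivors from affected pairs at low coverage, plus a few from healthy pairs. Extra chromosomes that vary between survivors would largely establish missegregation. Use the original colonies, because euploid revertants take over on passaging.
2. Follow a centromeric GFP dot through release, scoring both sisters entering one nucleus. Count several hundred divisions, since one chromosome reports only a fraction of the errors. To test slippage itself, separately film Mad2-GFP with Clb2-mCherry and look for a Mad2 focus persisting as Clb2 starts to fall.
3. If survivors are euploid, check Rad52 foci after release for DNA damage, and use DAPI to look for unevenly divided nuclei.

For the assay, switch to Cdc20 depletion, or alpha factor if a G1 start will do. If nocodazole is essential, compare 90, 120 and 180 minutes and take the shortest block that arrests well. Include a nocodazole-only control each time, since shortening the block may not remove all the death.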